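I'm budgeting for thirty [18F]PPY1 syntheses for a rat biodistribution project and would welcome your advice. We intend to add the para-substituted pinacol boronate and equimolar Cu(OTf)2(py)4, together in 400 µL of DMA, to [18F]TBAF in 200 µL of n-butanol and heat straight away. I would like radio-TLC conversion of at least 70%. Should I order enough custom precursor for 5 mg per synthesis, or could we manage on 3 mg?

You can manage on 3 mg (7 µmol), provided the copper spends 5 minutes with the fluoride before the precursor arrives. That change makes conversion about twice as high, at around 80%. Your all-at-once addition would be expected to miss the target even with 5 mg (12 µmol).

Split the DMA, using 100 µL for 4.9 mg of Cu(OTf)2(py)4 and 300 µL for the boronate. After drying the fluoride with 0.75 µmol of tetrabutylammonium bicarbonate, redissolve it in your 200 µL of n-butanol. **Pipette in the copper portion and stir for 5 minutes at room temperature.** Now add the boronate portion, give the mixture 10 minutes of stirring at 110 °C, cool it, and quench with 1 mL of water. Keep your solvent proportions, because cutting the butanol lowers conversion.

After purification, expect about half of the starting activity as product, corrected for decay. With this sequence, 5 mg offers hardly any advantage, so base your order on 90 mg plus a reserve instead of 150 mg.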